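How much can a silhouette tell you about what made it?

Septin proteins purified from bacteria can show evenly spaced lumps along their filaments. These look like parts of the protein, but are probably bacterial lipid clinging to evenly spaced binding sites. Deciding between the two calls for a chemical test.

Plant geminiviruses build particles from two fused shells. Mutants unable to make the joint still produce pairs of separate shells with much the same profile. Count every pair, without inspecting the junction, and a defective mutant can seem normal.

The mechanisms differ, but both times a familiar shape is credited to a structure that may not be there.

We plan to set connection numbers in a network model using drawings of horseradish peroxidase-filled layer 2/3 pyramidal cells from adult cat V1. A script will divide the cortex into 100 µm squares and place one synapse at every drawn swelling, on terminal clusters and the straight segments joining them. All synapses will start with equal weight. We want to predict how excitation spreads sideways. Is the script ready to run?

The script assigns identity from a drawing, so it will include whatever else draws the same way.

| Shape | Taken for | May instead be | Distinguishing evidence |
|---|---|---|---|
| Lump | Protein domain | Lipid, probably | Lipid assay |
| Pair | Fused particle | Separate shells | Full-width junction |
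| Swelling | Synaptic bouton | Mitochondria without vesicles | Vesicles and postsynaptic density |

Analogy can't locate the mimics, but electron microscopy places them mainly on the joining segments. As written, the model would give those segments nearly twice their real synapse number, overstating excitation between clusters.

Revise it first, because only about half of joining-segment swellings are synaptic. Label every swelling by compartment, then place a synapse with probability 1 in clusters and 0.55 on joining segments. Leave the weights equal, since the evidence supports fewer synapses without showing weaker ones. Finally, rerun at 0.4 and 0.7 to see whether the predicted spread survives the uncertainty in that fraction.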